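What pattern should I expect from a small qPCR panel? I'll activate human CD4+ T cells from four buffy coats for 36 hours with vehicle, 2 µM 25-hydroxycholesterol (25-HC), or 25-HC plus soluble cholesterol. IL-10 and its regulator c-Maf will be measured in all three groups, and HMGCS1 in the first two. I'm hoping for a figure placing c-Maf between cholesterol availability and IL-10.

Best answer: Notice that you verify the inhibition in one group and draw your conclusion from another. A manipulation confirmed on its own need not survive in a mixture. If it doesn't, all its effects can disappear together, and unrelated responses will look like links in a chain.

You should see HMGCS1 fall with 25-HC, while c-Maf and IL-10 fall and then recover with cholesterol. Readers would assume that HMGCS1 stayed down in the third group, and infer that cholesterol alone was enough. Your figure would make intermediates look irrelevant, and c-Maf look like more than a candidate mediator.

In fact, expect the missing HMGCS1 bar to be back up. Contrary to ordinary sterol feedback, soluble cholesterol restores SREBP-2 target transcripts in T cells treated this way. There is no established explanation, but the third group may no longer be inhibited at all.

Add a cholesterol-only group, and measure HMGCS1, LDLR, FDFT1 and DHCR7 in every sample. Subtract reference Ct from target Ct, calculate 2^(−ΔCt), and divide by the same donor's vehicle value. Unless those genes remain low during rescue, your legend should say that IL-10 and c-Maf track expression of the biosynthesis pathway, without claiming that cholesterol was limiting.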